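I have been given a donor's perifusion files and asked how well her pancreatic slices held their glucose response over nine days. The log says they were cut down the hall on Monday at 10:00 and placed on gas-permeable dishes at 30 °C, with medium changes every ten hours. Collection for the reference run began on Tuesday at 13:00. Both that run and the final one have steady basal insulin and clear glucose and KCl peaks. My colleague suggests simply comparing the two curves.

A reference can mislead when it is taken within hours of cutting, or probably of shipping, because the glucose response is still temporarily subdued and later cultures look too good beside it. Here, Monday morning to Tuesday afternoon is 27 hours, about a day of it in well-oxygenated culture, and the slices never left the building. They have had their recovery time, so my colleague's plan stands. I will divide each fraction by its run's mean basal insulin, integrate over matching windows, and report the final area relative to Tuesday's.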